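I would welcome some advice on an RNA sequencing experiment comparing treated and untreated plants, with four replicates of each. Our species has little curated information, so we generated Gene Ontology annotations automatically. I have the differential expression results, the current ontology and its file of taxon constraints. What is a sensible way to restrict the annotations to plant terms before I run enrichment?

Most people would first drop each prohibited term and everything underneath. That erases valid functions, since plant curators have used descendants and regulators of terms designated non-plant.

Start instead with terms backed by experiments anywhere in green plants, and add their ancestors. Let your constraints file flag disagreements, then inspect those individually. Real plant processes stay, even under a prohibited parent. Remove unsound annotations and regenerate the ancestors. Finally, swap each prediction outside this set for its most specific permitted ancestor on every path, keeping the original and regarding the substitutes as tentative.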